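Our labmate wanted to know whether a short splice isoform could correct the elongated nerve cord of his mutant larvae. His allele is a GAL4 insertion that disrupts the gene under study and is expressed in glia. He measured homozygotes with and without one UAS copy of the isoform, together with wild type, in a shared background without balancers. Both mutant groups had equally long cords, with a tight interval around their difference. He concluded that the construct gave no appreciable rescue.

Comparing rescue animals with plain mutants can mislead when only the rescue animals carry the driver, because its insertion may worsen the defect and mask an improvement. Here, however, the driver is the mutant allele itself. Both groups have the same two copies, so whatever the insertion does is already in the baseline. His comparison is the right one, and no separate driver control is needed. He should subtract the mean with the construct from the mean without it, give the confidence interval, and report that this construct did not appreciably shorten the cord.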